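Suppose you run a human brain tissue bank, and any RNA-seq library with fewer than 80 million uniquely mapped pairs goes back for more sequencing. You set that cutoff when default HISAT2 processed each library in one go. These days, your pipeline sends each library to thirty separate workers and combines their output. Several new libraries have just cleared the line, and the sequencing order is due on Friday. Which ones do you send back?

Taking those counts at face value could pass libraries that your original standard would fail. Junctions that HISAT2 learns apparently serve mostly to uncover rival placements. Each worker learns fewer, so some multimappers get counted as unique. Your totals may be a couple of percent high, with secondary alignments down roughly a tenth and alignment rate nearly flat. That estimate is too uncertain to use as a correction. Rerun every library within a few percent of the cutoff as one process, and order more sequencing for those that then fall short.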